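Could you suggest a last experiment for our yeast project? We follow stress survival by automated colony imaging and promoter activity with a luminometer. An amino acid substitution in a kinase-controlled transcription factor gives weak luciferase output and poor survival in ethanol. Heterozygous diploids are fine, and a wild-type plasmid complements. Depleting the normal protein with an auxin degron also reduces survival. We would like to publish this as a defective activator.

Put the degron on the mutant protein too. Compare both tagged strains with auxin or vehicle, confirm degradation, and read luminescence separately from survival. If destroying the mutant protein raises the signal, it was actively lowering expression, as a factor stuck repressing would. Complementation cannot exclude that, since normal protein may outcompete it, and survival suffers whether targets are repressed or merely uninduced. Expect survival to approach only the deletion strain's level. Before calling the normal protein an activator, measure endogenous targets in deletion and wild-type strains, both with and without ethanol.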